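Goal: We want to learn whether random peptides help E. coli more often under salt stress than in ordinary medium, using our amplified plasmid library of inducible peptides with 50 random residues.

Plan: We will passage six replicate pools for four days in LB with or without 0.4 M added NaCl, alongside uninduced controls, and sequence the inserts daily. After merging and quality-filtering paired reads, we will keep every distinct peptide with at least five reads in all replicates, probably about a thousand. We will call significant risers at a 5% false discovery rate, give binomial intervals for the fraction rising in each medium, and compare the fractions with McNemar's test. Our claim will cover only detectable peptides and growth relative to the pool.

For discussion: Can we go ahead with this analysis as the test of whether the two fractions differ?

Our intervals and McNemar's test treat each distinct peptide as an independent draw from random sequence space, but our library has been amplified and will be amplified again for sequencing. An abundant clone can therefore appear as its true sequence plus many variants differing by a residue or two. Some will be real mutants and others PCR or sequencing errors, and most should rise and fall with their parent.

Merging and quality filtering will remove many miscalled bases, but a polymerase error can be read with perfect quality. Requiring five reads in all replicates does not solve this either. Real mutants in the stock enter every pool, and common errors from an abundant parent can recur in each. One clone that thrives in salt could thus count as dozens of successes, shifting the fraction, narrowing its interval and producing a convincing difference between media. Six replicates would confirm that clone's behavior without making its relatives independent, and controlling the false discovery rate would not remove them.

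Other worries are better covered. The uninduced controls let us separate effects of induction from fitness differences that clones carry anyway. A neutral clone can rise because its neighbors are harmed, and our filter excludes rare peptides, but we have already limited the claim to relative growth among detectable peptides. Pairing is also appropriate, since the same sequences face both media.

We are confident that relatedness would undermine the test, although we cannot yet say how much of it our list contains. Fortunately, independently generated sequences of 50 random residues should almost never be nearly identical, so families should be easy to recognize.

We should keep the experiment but change the unit of analysis before going ahead. We will cluster the random regions by nucleotide similarity across all samples, without looking at their trajectories, and represent each family by its dominant starting sequence. We will then call risers against the uninduced controls and calculate the intervals and McNemar's test with one entry per family, accepting that we may have far fewer than a thousand.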